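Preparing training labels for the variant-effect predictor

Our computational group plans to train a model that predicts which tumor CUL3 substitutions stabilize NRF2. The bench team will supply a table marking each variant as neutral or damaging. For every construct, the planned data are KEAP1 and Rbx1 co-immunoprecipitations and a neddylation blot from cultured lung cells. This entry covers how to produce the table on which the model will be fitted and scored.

The usual rule labels a variant neutral when all three blots look normal. That risks teaching the model to predict assembly when we want degradation, and a test set labeled the same way would conceal the error. In cultured cells, CUL3 E358Q assembles and is neddylated normally but fails to lower EWS–FLI1, and SPOP captures less of that substrate. The finding does not tell us how variants behave with KEAP1 and NRF2, so we test them.

1. Label variants with a clear loss of KEAP1 binding, Rbx1 binding or neddylation as damaging. The standard checks have already found their defect.
2. Measure NRF2 abundance for all the rest, including conservative substitutions. Run empty vector and several matched, nonsaturating levels of variant and wild type, without proteasome inhibitor. This step matters most to the labels, because a failure of either capture or ubiquitin transfer leaves substrate behind.
3. Accept a run only if wild type clearly lowers NRF2. Without that contrast, inactive and active variants look alike, and the conditions need changing.
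4. Compare KEAP1–NRF2 binding with each cullin, using equal NRF2 input so that excess substrate cannot obscure weak capture. Store this in a separate column, since normal binding does not establish normal turnover.
5. Measure NRF2 half-life wherever a variant reproducibly underperforms. This confirms slower degradation, although it assigns no mechanism.
6. Where a line naturally carries the variant, silence CUL3 and KEAP1 individually alongside wild-type lines, and check each depletion. An NRF2 increase restricted to wild-type lines suggests pathway impairment without proving the variant responsible. An increase in both may reflect residual activity or a normal allele. Use this only as corroboration, as its merit relative to other tests is unmeasured.
7. Enter variants that match wild type throughout the titration as neutral for NRF2 under these conditions. Enter those with confirmed slower turnover as damaging, and keep unresolved variants out of both training and scoring.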